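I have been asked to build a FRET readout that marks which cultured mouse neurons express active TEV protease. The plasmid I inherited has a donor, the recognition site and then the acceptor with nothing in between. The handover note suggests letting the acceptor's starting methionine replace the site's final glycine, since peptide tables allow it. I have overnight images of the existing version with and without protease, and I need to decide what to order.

FRET that survives protease expression comes mainly from uncut reporter, because full cleavage brings it near zero. So I will first calculate R, the efficiency with protease divided by that without, using single-cell values corrected for bleed-through and direct acceptor excitation.

My site touches a folded domain and could be mostly intact even by morning. If R is scattered and keeps dropping as I add protease plasmid, I have no speed to spare. Methionine just after the cut could then nearly abolish cleavage, whatever peptides tolerate, and positive neurons would look negative.

I will therefore order a version that retains glycine and has a charged spacer of about ten residues before the acceptor. That should allow nearly full cleavage and help the freed acceptor survive. I cannot assume that behavior in HeLa cells transfers to neurons, so I will compare it with the inherited version at one subsaturating dose. I want R close to zero, consistent neurons and a calibrated donor-to-acceptor ratio close to one.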